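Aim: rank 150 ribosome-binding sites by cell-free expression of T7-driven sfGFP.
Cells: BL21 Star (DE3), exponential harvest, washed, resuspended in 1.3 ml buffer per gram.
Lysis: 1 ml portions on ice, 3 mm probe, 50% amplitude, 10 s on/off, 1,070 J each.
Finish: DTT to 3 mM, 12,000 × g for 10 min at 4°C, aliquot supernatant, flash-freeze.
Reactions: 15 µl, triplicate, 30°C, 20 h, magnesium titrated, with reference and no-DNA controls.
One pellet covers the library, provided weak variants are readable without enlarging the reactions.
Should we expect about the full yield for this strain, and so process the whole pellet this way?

Follow one portion under the probe. A millilitre of suspension warms by about a degree for every four joules it retains, so 1,070 J is enough to heat it by roughly 250°C if none escaped. Most will escape into the ice, but it must cross a plastic wall. If the probe delivers 5 to 10 W, each burst could add 12 to 24°C, and ten seconds of rest may not remove it all.

Most cells probably break in the earlier cycles. After that, their ribosomes and enzymes sit exposed through further heating, cavitation and possibly foaming. DTT added afterwards can reverse some oxidation, but it cannot refold aggregated proteins, and the spin will remove them, leaving a perfectly normal-looking supernatant. BL21 Star extracts can be forgiving, so this dose may work, but the strain name alone does not guarantee full yield at this energy per millilitre.

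The later steps worry me less. Exponential cells are rich in ribosomes, the modest spin leaves those in solution, and aliquoting avoids repeated thawing. Magnesium is titrated, and twenty hours gives sfGFP ample time to mature. The template does need T7 polymerase, which I assume you induce or add, since uninduced DE3 cells supply little.

A partly damaged extract might still rank the strong sites correctly. The weak ones, however, could sink into the no-DNA background, and your reference would reveal that only after the whole pellet was spent. With no room to enlarge the reactions, that risk justifies a day's delay.

So I would not count on full yield or process everything yet. Keep most of the pellet frozen in portions, and lyse two 1 ml samples, one at about 500 J and one at 1,070 J. Compare them in 15 µl reactions using the reference, an expected weak variant and no DNA. If 1,070 J does as well or better and the weak variant is readable, proceed as written. If 500 J wins, use that. If neither resolves the weak variant, hold the pellet until the reaction is sensitive enough.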